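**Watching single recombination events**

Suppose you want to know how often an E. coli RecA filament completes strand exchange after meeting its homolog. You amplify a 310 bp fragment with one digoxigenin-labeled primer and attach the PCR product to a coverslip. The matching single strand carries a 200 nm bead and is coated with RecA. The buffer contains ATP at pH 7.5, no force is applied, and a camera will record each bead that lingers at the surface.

Rebuild the target before recording. A short, blunt duplex may react in a tube, but in this assay it hardly exchanges at pH 7.5. Give it single-stranded ends, which probably ease invasion.

Keep the 310-nucleotide anchored strand fully complementary to the invader, but pair it with a centered 236-nucleotide outgoing strand, exposing 37 nucleotides at each end. Make each strand in its own PCR, phosphorylating the unwanted strand's primer and removing that strand with lambda exonuclease. Gel-purify the strands and then the annealed target, since bare anchor strands can capture beads without exchange. Preform filaments with 2 µM RecA, 2 mM ATP and ATP regeneration.

Divide wash-resistant tethers by encounters longer than 200 ms. Expect roughly 10–20%, against a few percent at most without RecA. Count as products only tethers that move like a full-duplex standard, usually about two thirds.

These expectations rest on limited evidence, so check them in a pilot. Tails may also permit initiation by annealing. To study initiation within intact duplex, keep blunt ends, use pH 6.5 and triple the encounters recorded.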